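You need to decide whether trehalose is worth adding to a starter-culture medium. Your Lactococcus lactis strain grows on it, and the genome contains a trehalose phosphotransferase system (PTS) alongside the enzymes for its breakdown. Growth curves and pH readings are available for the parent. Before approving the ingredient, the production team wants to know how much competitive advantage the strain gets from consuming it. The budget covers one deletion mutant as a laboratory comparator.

Most people would first delete the trehalose transporter. Because PTS transporters can share substrates, that comparator may still consume trehalose, making a worthwhile ingredient appear useless. Whether this happens in your strain has to be tested. Proceed as follows.

1. Map the pathway and search for genes that could replace each step. Delete, in frame, the first dedicated enzyme without a likely backup. This choice matters most. Here the candidate is trehalose-6-phosphate phosphorylase, since the downstream beta-phosphoglucomutase also serves maltose metabolism.

2. Wash the cells and inoculate defined medium containing trehalose as the only sugar. Include the parent and cultures without sugar. Watch for about 72 hours, because an overnight reading can miss slow use.

3. Record replicate broth curves for both strains with and without trehalose. Calculate R = area under the curve with trehalose / area without. A mutant R above one, particularly with extra acidification, suggests remaining use. A value near one supports a clean block. A value below one indicates inhibition, plausibly from accumulated sugar phosphate, which would make the ingredient look more nourishing than it is. Judge each departure against the replicate spread.

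4. If there is inhibition, test a dilution series for a concentration that helps the parent and leaves the mutant unharmed.

5. Confirm that the mutant grows normally on glucose and that an intact gene copy restores trehalose use.

6. Compete the pair with and without trehalose, providing another carbon source that both can use. Divide the final mutant-to-parent ratio by the starting ratio. Investigate any clear departure from one in the trehalose-free control.

7. Base the purchasing advice on concentrations with a clean block. Where inhibition remains, tell the team that the advantage includes both nutrition and the comparator's sensitivity.

An existing transporter mutant is acceptable if steps 2 and 3 exclude continued use under your conditions.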